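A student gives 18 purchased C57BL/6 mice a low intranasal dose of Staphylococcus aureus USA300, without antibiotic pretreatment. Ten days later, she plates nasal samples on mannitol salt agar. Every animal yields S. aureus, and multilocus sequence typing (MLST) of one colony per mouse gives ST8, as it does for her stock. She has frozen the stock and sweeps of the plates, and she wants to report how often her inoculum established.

**1. Can she report 100% colonization by USA300?**

No. Purchased mice can already carry S. aureus, including ST8, and MLST reads only seven conserved genes. Residents may also exclude the incoming strain, so complete failure could produce exactly these results. For now, she can report ST8 carriage of unconfirmed origin.

**2. How can she identify what she recovered?**

She should sequence the spa repeat region from her stock and from several colonies per mouse. Fourteen random colonies detect a 20% minority about 95% of the time. A different spa type points to another strain. Because she has no baseline cultures, matches need confirmation by whole-genome comparison or a validated strain-specific marker. Only mice with confirmed inoculum count as successes.

**3. What should she change next time?**

She should culture nasal and fecal samples from every shipment before dosing, save any isolates, exclude or separate carrier cages, and keep separately caged shams. The evidence for ST8 residents comes from incidental observations at one facility, so screening is how she learns whether her own mice are affected.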